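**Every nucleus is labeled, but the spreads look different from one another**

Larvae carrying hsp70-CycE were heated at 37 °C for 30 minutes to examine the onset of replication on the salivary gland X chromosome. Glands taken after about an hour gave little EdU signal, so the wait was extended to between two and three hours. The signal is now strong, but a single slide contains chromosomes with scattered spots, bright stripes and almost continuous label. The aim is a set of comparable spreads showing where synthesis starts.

**Likely cause.** The shock is too hot. At 37 °C, general transcription is blocked, and cells probably recover at unequal speeds, so they reach S phase late and at different times. A longer wait lets the slow nuclei begin while the fast ones move on. At 35 °C, transcription has resumed by the end of heating, and entry takes only about 20 minutes across the gland.

**Remedy.** The temperature change matters most.

1. Select third instars that will soon pupate. Their glands have largely stopped endocycling but can replicate once more. Younger glands add natural S phases to the mixture.
2. Confine the larvae below the waterline in a damp tube with an air supply, and give them **30 minutes at 35 °C**.
3. Move them to room temperature and start the timer.
4. Dissect at 70 minutes for the first entrants, or at 90 minutes for labeling in virtually every nucleus.
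5. Place the glands in 4 µM EdU in PBS for 7–10 minutes and fix without delay.

**Confirming the fix.** Take samples at 60, 70, 80, 90 and 100 minutes, together with unshocked larvae of the same stage. Judge the patterns as well as counting positive nuclei. A newly entered nucleus has faint general label, a few dozen bright sites in puffs and other open regions, and dark compact bands. Brighter paired stripes come next. Signal restricted to thick bands and the chromocenter points to the end of a natural S phase. Adopt the earliest time at which nearly all nuclei look early.

**Cautions.** Do not extend recovery beyond about three hours, when induced and natural rounds become hard to separate and the induced round seems to stall midway. The explanation above is untested, and 35 °C is not a proven optimum. The times apply to SuUR larvae grown at 18 °C, so rely on your own series if it differs.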